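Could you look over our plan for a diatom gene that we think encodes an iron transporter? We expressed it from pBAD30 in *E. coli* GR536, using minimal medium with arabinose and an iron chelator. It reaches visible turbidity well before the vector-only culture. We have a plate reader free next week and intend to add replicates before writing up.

Use that week to find out whether the vector-only culture is a fair comparison. GR536 contains a ϕ80 prophage, and empty pBAD30 can push phage output up a thousandfold or more. An insert can lessen the resulting lysis without moving any iron, and extra replicates cannot tell those explanations apart.

1. Add GR536 without plasmid, omitting ampicillin for it, and GR536 carrying an inactive form of your gene. Run everything with ample iron as well.
2. Record OD600 at six-minute intervals. Examine the region below about 0.25 on a linear scale, where a brief collapse is easiest to see.
3. Pellet samples from that period and spot serial dilutions of the liquid onto ϕ80-sensitive and matched Δ*fhuA* lawns. Plaques on only the first fit ϕ80.
4. If the control lyses, switch to the inactive insert and excise the host's FRT-flanked resistance cassettes with FLP. The prophage stays, so verify that the new control grows like plasmid-free cells.

An advantage that survives these changes and is specific to iron limitation supports complementation. Calling the protein a transporter also takes an uptake assay.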